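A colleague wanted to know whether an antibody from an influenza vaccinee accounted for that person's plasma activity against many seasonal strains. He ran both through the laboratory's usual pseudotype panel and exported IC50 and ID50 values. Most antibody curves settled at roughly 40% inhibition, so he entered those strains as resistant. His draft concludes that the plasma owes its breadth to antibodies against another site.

The conclusion is premature, since IC50 scoring discards activity that saturates below half inhibition. He should rescore all strains at absolute IC20, which equals m × [20/(T − 20)]^(1/h) for midpoint m, slope h and a freely fitted plateau T above 20. Sensitivity requires reproducible, dose-dependent inhibition reaching 20% at tested doses.

Evidence for this cutoff is thin and comes from HIV, so he must show that an irrelevant antibody never reaches it and weak neutralizers remain narrow. If the rescored strains match the plasma's, and IC20 ranks strongly inversely with ID50, the same site remains a good explanation.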